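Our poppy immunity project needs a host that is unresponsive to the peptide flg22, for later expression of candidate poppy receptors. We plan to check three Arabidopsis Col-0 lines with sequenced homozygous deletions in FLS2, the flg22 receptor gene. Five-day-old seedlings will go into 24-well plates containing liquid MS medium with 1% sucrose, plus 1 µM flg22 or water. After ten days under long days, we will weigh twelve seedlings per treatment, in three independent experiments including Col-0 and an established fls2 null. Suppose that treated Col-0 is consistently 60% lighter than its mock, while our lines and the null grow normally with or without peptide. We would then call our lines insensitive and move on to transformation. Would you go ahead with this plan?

I need these lines to be unresponsive to flg22, so I am asking whether anything else could make them grow normally in its presence. Dead peptide or poor exposure would do it, but Col-0 loses 60% of its weight in the same experiments. Sickly seedlings might have too little growth left to inhibit, but these grow normally in the mock treatment. Chance or a well effect seems a poor explanation when three lines agree across three independent experiments and match an established null.

Could a deletion leave a partly working receptor? In principle it could, but 1 µM is far above the concentration Col-0 needs to respond, and ten days gives a weak response time to accumulate. A residual early signal with no growth effect is conceivable. Still, with sequenced homozygous deletions and a phenotype matching the null, I have no specific reason to suspect one. As far as I know the system, FLS2 is the only receptor for this peptide in Col-0, so I don't expect a backup receptor to surface in a different assay.

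I also wonder whether the lines could be insensitive because shared downstream signaling is broken, which would make them useless for testing poppy receptors. That would require an additional lesion when the known deletion already explains everything, and it is particularly unlikely to affect all three. Whether a poppy receptor can cooperate with Arabidopsis partners is a real uncertainty, but it belongs to the transformation experiments, and further testing of the empty host would not resolve it.

None of these possibilities gives me a reason to change the design. The genotype, the responsive wild type and the established null all support the same reading, and I would be very confident in it. Given those results, I would call the lines flg22-insensitive and go ahead with transformation as planned.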